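DNase removes much of the glow from fixed malaria parasites stained with QUMA-1, although in human cells this dye is selective for four-stranded RNA. Anyone reading the parasite's total fluorescence as RNA is therefore counting DNA too.

Similarly, a blot for the nerve marker PGP9.5 in mouse heart mostly measures protein made by muscle, and can conceal nerve loss. In each new setting, a trusted label has a second source that a total cannot distinguish.

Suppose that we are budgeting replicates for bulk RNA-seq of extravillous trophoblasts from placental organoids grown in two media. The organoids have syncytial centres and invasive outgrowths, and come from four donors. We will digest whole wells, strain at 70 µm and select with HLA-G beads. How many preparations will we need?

Replication cannot correct a selector that consistently admits a second population. The syncytial centres could contribute here as parasite DNA and heart muscle do, so a medium that favours fusion might appear to induce hormone genes in extravillous cells.

From first-trimester villi, HLA-G beads recover multinucleated syncytial fragments despite straining and Percoll, probably through weak positivity and perhaps trapping. For organoids this remains a suspicion, so check before fixing numbers.

1. Examine Hoechst-stained pilot eluates from both media, counting several hundred objects each.
2. If large multinucleated bodies appear, separate them from the small mononucleated cells by micropipette.
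3. Recount before lysis.
4. Set replicate numbers from the variation among these checked samples, allowing picking time wherever needed.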